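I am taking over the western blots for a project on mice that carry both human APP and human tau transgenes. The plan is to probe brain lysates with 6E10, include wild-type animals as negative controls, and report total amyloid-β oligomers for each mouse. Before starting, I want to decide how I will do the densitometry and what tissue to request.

My first instinct is to draw one tall box per lane and subtract wild-type. But wild-type animals lack both transgenes, so that would not tell me which one is responsible for a band. I know that PS19 hippocampus, with human tau and no human APP, gives a 6E10 band around 55 kDa. Whether our mice do is an open question, but I could easily mistake it for an oligomer.

So I'll quantify band by band and leave that region out, accepting that some real amyloid-β may go with it. This protects me whether 6E10 binds tau, as seems likely, or the secondary detects mouse IgG.

If the project needs that band, I'll request tau-only tissue matched for age, region and tau variant, and extract it identically. Equal loads of all three genotypes will go on twin blots, one without 6E10, imaged for the same time. Blank controls would still leave APP fragments as a possibility. The band stays out of my totals until an end-specific antibody has also identified it as amyloid-β.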